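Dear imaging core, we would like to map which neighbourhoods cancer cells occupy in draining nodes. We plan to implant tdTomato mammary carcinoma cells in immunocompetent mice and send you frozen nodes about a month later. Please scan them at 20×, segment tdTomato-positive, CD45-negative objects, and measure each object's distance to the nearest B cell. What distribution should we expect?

Thanks for the request. You would be reading a cell's address from a protein that can be carried elsewhere. Maps made that way include the places where the protein collects. Plant biologists meet this when a fluorescent reporter slips into adjacent root cells and makes a gene's territory look too wide.

In a draining node, expect a population at very short distances, deep inside B-cell follicles. It would suggest that cancer cells seek out B cells, but it can appear with no cancer cells present. We can't predict its share of your objects.

The reason is that follicular dendritic cells retain tumour-derived tdTomato on their networks, and they are CD45-negative, so your segmentation would accept them. Please send nodes from size-matched primaries. We will stain at least three separated levels for CD21/35 and IgD, and mask the reticular signal on CD21/35-bright networks, along with puncta in macrophages. Candidates near follicles will get confocal z-stacks. We will then measure distances only from intact, nucleated, reporter-filled cells, which should lie mainly in the subcapsular sinus and sometimes deeper.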